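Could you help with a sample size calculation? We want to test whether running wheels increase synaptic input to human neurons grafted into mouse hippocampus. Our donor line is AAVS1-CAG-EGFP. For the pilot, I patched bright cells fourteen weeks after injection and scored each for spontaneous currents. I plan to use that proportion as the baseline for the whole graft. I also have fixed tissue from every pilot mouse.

A quick calculation could start from too low a baseline and plan for an effect you cannot see. Even at AAVS1, EGFP may be silenced as neurons differentiate. Should running promote maturation, it might move connected neurons out of your bright pool. This is plausible but poorly documented, so check before ordering mice.

Start with the fixed tissue. Pick cells positive for human nuclear antigen and NeuN while blind to EGFP. Then determine each animal's fraction f that you could have targeted, judging native signal against live slices. Add DCX to see whether young cells are preferentially bright.

With your pilot proportion v, the baseline is f × v + (1 − f) × u, where u is the proportion with input among unseen neurons. If a third are unseen, that unknown alone spans about 33 percentage points.

Unless f is near one, measure u by patching dark cells, filling them and verifying that they are human neurons. Base the calculation on the combined estimate and its variation between mice, and sample both experimental groups the same way.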